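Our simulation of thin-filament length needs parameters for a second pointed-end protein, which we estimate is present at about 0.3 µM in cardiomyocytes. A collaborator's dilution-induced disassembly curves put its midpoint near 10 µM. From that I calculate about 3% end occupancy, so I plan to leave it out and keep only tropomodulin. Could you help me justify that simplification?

Keep the protein in until your collaborator has titrated it against pointed-end elongation. Your occupancy calculation treats a disassembly midpoint as a binding constant, yet growth can be blocked at concentrations a hundredfold or more lower. If that applies here, 0.3 µM would give most of its maximal effect on growth.

Ask for both proteins to be tested from low nanomolar through micromolar levels. They should be preincubated with 0.8 µM F-actin seeds carrying 8 nM capping protein, followed by 2 µM G-actin (8% pyrene) in polymerization buffer. Express initial slopes as fractions of the uninhibited slope and fit r = 1 − A·c/(K + c), where c is concentration, A is the greatest fractional inhibition, and K is the midpoint. Request controls for monomer binding, barbed-end effects, and nucleation.

Then give your model separate A and K values for growth and shrinkage, keeping the existing curves for shrinkage. Omit the protein only if both effects are negligible. Don't substitute a correction factor, because the evidence comes from one family in vitro, and even the growth midpoint is only an apparent affinity.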